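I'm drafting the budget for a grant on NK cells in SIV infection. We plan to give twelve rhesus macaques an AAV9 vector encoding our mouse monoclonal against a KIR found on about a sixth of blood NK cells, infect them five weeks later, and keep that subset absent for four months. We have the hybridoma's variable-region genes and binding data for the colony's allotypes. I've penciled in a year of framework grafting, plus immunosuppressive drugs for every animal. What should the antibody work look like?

Unchanged mouse variable domains can support months of AAV-driven depletion in SIV-infected macaques, with little anti-drug antibody (ADA) and no immunosuppression. Grafting first could cost a year you don't need to spend, and even rhesus-derived antibodies can provoke ADA. The evidence comes from one antibody, so fund a pilot of yours.

Fuse your variable domains to rhesus IgG1 carrying M428L/N434S and a C-terminal heavy-chain C9 tag. Put three tandem miR-142 target sites in the 3′ untranslated region. Give two or three AAV9-seronegative animals, whose allotypes all bind the antibody, 3 × 10^12 genome copies/kg intramuscularly. Infect them on your planned schedule.

Budget for serum antibody, ADA, target counts and tag staining through week 13. Allow for a modest ADA rise around week seven, which need not mean failure. If antibody plateaus and targets stay absent, dose the main cohort. If antibody collapses as ADA climbs, try another clone, grafting or immunosuppression.

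Make the chimera and pilot your first-year request, and move grafting and drugs to a contingency line.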